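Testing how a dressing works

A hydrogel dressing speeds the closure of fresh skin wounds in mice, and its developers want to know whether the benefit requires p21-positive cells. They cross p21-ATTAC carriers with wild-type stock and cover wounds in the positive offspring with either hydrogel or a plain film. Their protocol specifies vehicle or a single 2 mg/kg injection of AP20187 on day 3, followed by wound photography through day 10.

A quick reading would mistake any surviving benefit for independence from p21-positive cells. These heterozygotes may express too little caspase for ablation, and day 3 is late for cells that begin translating stored p21 mRNA about 90 minutes after injury.

Intercross the carriers and use confirmed homozygotes, about a quarter of the pups, under both dressings. Inject shortly before wounding and compare area relative to baseline on days 1–3. Because the evidence is sparse and inconsistent across laboratories, verify killing by p21 protein staining at 24 hours, counting dermis and epidermis separately.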